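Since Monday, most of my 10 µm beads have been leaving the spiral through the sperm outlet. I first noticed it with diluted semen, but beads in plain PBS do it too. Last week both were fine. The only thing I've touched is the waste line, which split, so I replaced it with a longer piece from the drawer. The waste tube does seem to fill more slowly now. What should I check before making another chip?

The new waste line is almost certainly the cause, and your chip is probably fine. The two outlets share the flow according to their resistance, so a longer or narrower waste line pushes more liquid out through the sperm outlet, taking the focused beads with it. Check the bore as well as the length: doubling the length doubles the tube's resistance, but halving the inner diameter raises it sixteenfold, and tubing that looks identical outside can differ inside.

I'd work through it in this order:

1. Measure the split. Run PBS at your usual rate, let it settle, then collect both outlets into weighed tubes for two minutes. Compare the ratio with last week's volumes or the design value, and check that the total matches the pump setting.
2. Match the original line. Use the same length and inner diameter, with the split piece as a guide if you still have it. Otherwise, shorten the replacement in steps until the ratio returns. Keep both outlet ends at the same height and above the collected liquid.
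3. Inspect the new connection. If waste flow is still low, look for a crushed end, a kink, a trapped bubble or tubing pushed against the channel floor. Recut it square with a fresh blade, reseat it and prime again.
4. Look at the fork under the microscope. Changing tubing can shed a fragment into the waste port. If you see one, flush it out with filtered buffer, with the waste line removed.
5. Rerun the beads in PBS. A tight stream entering the wrong outlet means the split is still off. A broad stream points to the flow rate or an upstream obstruction.

If you can't match or shorten the waste line, lengthen the sperm line until the split is restored. I'd only make another chip if the port is torn or a blockage won't clear. Once it works, record the split and cut a spare matched pair of lines.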